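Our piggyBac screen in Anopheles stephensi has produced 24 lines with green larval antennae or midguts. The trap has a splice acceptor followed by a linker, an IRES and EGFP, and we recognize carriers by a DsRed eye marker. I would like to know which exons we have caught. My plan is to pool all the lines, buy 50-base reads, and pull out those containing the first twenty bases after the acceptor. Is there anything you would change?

The most important change is to search for the start of EGFP itself. Host exons can bypass a designed acceptor and join a cryptic one only a few bases ahead of the reporter. The larvae still glow, but your twenty-base query has been spliced away with the IRES. Any hits you did get could represent a minor isoform. A good acceptor prediction offers no guarantee.

I would proceed as follows.

1. Buy longer paired reads, such as 150 bases, and pool only a few lines per library. A useful read must hold your query, any leftover cassette and enough mosquito sequence to map.
2. Take the first 14 bases of EGFP and lengthen the query if it matches your genome. Check it against the eye marker too. Search with it and its reverse complement, keeping pairs whose mate belongs to EGFP.
3. Walk upstream from the start codon until each read diverges from the construct. Strip off everything derived from the cassette before aligning the mosquito portion.
4. Look for an AG preceding that breakpoint in the construct and a donor at the end of the host match. Keep distant hits, as unannotated leader exons can lie tens of kilobases from coding sequence.
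5. Run genomic flanking PCR on individual lines to assign each insertion and show that it is downstream and in the sense orientation.
6. Tabulate acceptors by line and plot cassette coverage. Sparse IRES coverage supports bypass, but it is not a splicing frequency, since length and folding also affect counts. Where the IRES is absent, check the reading frame.
7. For unresolved lines, try 5' RACE with antisense EGFP primers at about 200–300 for reverse transcription, then 120–180 and 50–100 for nested PCR. Sequence undersized bands as well.

This advice rests on a single construct, with the RACE layout inferred. Whether IRES folding causes the switch is unknown, and your own junction reads will show whether it happens here.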